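When preparation loses more of the target from one group than from another, the comparison partly measures the preparation.

Take the crab organs that store a molting hormone. The hormone sits in small regions that are easily torn away, and the organs become especially fragile around the molt. An incomplete dissection can then look like massive hormone release, while an evenly distributed control peptide barely changes.

Or take food bacteria counted by sequencing one marker gene. The primers also amplify a related gene, which provides most of the reads from certain species. Delete those reads and you undercount just those species. One loss is physical and the other computational, but both fall unevenly.

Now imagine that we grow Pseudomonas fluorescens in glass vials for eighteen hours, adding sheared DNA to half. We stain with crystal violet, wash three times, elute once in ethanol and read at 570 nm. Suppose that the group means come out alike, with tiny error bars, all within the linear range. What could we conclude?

Notice that we read only the portion that comes away. If the groups surrender different portions, replication just repeats the bias. Our torn tissue, our deleted reads, is the violet still in the vial. The analogies can't tell you which group loses more, but films grown with short DNA are known to be able to retain extra dye. We could be dismissing a real increase.

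So we could claim only that ethanol-extractable dye didn't detectably differ. Ethanol can leave different amounts behind under different treatments, however precise the readings. Elute those same vials again, including the ones that look clean, with an equal volume of 10% acetic acid for an hour. Convert each fraction to mass with standards in its own solvent, and add them. Call staining unchanged only if the confidence interval for the difference in totals excludes an effect that matters.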